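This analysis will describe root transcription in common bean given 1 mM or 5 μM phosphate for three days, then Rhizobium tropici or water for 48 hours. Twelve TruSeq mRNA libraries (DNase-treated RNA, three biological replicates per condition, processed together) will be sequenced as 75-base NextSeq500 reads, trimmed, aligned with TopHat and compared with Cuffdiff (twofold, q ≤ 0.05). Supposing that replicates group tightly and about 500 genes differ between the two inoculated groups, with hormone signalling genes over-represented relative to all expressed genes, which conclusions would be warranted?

RNA sequencing estimates transcript abundance by counting fragments, and its main biases, such as length, base composition and ease of alignment, belong largely to the gene. Each gene is compared with itself across libraries prepared together, so these biases mostly cancel. Could processing still manufacture the result? It would have to track phosphate treatment across three biological replicates and shift hundreds of genes twofold, and nothing in this design would make it do so. A few borderline calls may be false, as the q threshold allows, but the overall pattern will stand without confirmation by a second method.

We will therefore conclude that phosphate supply alters the abundance of about 500 transcripts in inoculated roots at 48 hours, and that hormone signalling genes are disproportionately represented among them. We will report each gene's direction and fold change, using the water controls to distinguish general phosphate responses from those that depend on inoculation. Hormone signalling will be presented as a candidate link between phosphate status and early symbiosis, with its causal role left to functional experiments.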